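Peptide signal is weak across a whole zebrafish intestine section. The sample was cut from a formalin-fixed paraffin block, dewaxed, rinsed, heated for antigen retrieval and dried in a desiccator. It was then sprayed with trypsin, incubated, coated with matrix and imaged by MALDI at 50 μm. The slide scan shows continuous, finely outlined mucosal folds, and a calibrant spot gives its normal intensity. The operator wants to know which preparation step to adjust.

Check digestion first. Drying becomes a suspect when fragile, unfixed sections crack after rinsing, in which case supercritical CO₂ drying can help. This tissue is crosslinked by formalin and its folds are intact, so keep using the desiccator. The normal calibrant suggests that too few peptides are being released. Repeat with fresh trypsin, placing a spot of albumin beside the section before spraying. If albumin also yields few peptides, check buffer pH, spray delivery and incubation humidity. If it digests well, check dewaxing and antigen retrieval.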